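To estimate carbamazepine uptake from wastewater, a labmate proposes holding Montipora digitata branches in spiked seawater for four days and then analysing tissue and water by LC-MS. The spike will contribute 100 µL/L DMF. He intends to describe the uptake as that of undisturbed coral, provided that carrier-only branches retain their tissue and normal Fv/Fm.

Those observations cannot support the word "undisturbed". Both remain apparently normal for four days at 15 times his DMF dose, yet the solvent provokes mesenterial filament ejection in at least one genotype of this coral, probably starting below his dose. Any consequence for uptake is unknown. If he keeps DMF, he must minimise it and compare ejection at 96 h in six carrier-only and six seawater branches under a stereomicroscope. Since carbamazepine dissolves in water at wastewater concentrations, I recommend dropping the carrier and confirming exposure in fresh and aged water.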